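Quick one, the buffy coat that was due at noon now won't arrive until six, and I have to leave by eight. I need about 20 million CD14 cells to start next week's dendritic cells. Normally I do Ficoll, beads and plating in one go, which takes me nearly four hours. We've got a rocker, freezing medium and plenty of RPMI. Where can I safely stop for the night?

Stop before the Ficoll. Leave the buffy coat in its sealed bag at room temperature (20 to 22 °C), rocking gently, and do your usual run first thing, ideally within 24 hours of the draw. Avoid the fridge, which worsens clumping and granulocyte carryover.

In the morning:

1. Dilute with two volumes of room-temperature PBS containing 2 mM EDTA, and run the Ficoll.
2. Add a slow wash (200 g, 10 minutes) to remove platelets, which stick to monocytes.
3. Put about 250 to 300 million PBMCs onto beads. That should cover your 20 million, and a buffy coat usually gives 500 million or more.
4. Check viability and purity, then plate as usual.

If the blood was drawn yesterday, or tomorrow morning is taken, do the Ficoll tonight and stop at washed PBMCs, which takes about 90 minutes. Hold them at 4 °C in RPMI with 10% serum, at about 5 million per ml, in polypropylene so the monocytes don't stick. Do the beads tomorrow.

Freeze the PBMCs only if you can't continue tomorrow or don't want to plate until next week. It will be tight by eight, so label vials beforehand. Freeze everything to cover thawing losses, at 25 to 50 million per ml in a controlled-cooling container at −80 °C.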